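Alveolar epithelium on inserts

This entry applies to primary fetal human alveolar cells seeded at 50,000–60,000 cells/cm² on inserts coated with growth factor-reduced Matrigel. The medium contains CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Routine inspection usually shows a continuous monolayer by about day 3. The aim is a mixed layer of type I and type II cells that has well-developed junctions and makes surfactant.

1. Keep both chambers filled until day 14, feeding every two to three days. Type II cells accumulate after confluence and do so better submerged, so air-lifting on day 3 leaves fewer.
2. For each new lot, calculate 100 × HTII-280+ cells / total nuclei in submerged inserts on days 3, 7, 14, and 21. The timing rests on limited evidence and needs checking.
3. Remove the apical medium on day 14, or when your lot's percentage levels off, because the population is then established.
4. Allow 7–14 days in air to mature junctions and surfactant production.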